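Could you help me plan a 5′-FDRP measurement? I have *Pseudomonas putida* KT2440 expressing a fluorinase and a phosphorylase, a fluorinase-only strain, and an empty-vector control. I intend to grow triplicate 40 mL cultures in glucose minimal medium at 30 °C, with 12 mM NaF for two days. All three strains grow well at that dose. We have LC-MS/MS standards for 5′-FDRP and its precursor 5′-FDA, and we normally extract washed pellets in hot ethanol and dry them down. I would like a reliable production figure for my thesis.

Build the assay around the supernatant, because that is probably where most of your 5′-FDRP will be. Its charge only limits diffusion through intact membranes, and fluoride can damage membranes without spoiling the growth curve. Pellets alone could suggest that you have made almost nothing.

1. Sample before adding NaF and at roughly 2, 24, and 48 hours. Centrifuge a known volume, keep the medium, wash, and pellet separately, and record their volumes. Determine dry weight in parallel.

2. Prepare standards in spent control medium, covering submicromolar concentrations. Expect only tenths of a microgram of product per milligram of dry cells.

3. Spike duplicate pellets before extraction, and check recovery in the liquids too. Recovery is the increase measured divided by the amount added. Uncorrected losses during heating and drying would inflate the apparent share outside.

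4. Locate 5′-FDA independently, including in the fluorinase-only strain. Although uncharged, it can be recovered from cells and need not follow the product.

5. Calculate each amount as concentration × volume ÷ recovery, scaled to one culture volume. With M for medium, W for wash, and P for pellet, your production figure is (M + W + P) divided by dry weight. The extracellular share is M/(M + W + P). If the pellet is below the quantification limit, use that limit for P and report the share as a lower bound.

6. At about 24 hours, stain producer and empty-vector cells with propidium iodide after growth with 12 mM NaF, 12 mM NaCl, or no added salt. Normalize fluorescence to cell density. An increase only with NaF, in both strains, implicates fluoride.

7. Measure the extracellular share of a cytoplasmic marker. A share similar to the product's suggests lysis. A much higher product share suggests export, small-molecule leakage, or product breakdown inside cells.

The evidence for this distribution is narrow and does not identify the exit route, so report your own measured split without calling it secretion.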